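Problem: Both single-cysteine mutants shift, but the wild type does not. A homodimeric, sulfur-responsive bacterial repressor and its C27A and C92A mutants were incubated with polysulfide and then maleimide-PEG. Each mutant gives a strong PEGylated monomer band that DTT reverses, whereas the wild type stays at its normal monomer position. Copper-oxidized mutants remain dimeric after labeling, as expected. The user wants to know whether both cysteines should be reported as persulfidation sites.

Explanation: The mutant shifts support sulfur incorporation but do not reveal what form the protein had. A cysteine that has lost its partner may form a sulfur bridge to another subunit, and labeling can cleave that bridge. A mutant that was all covalent dimer can then look like all persulfidated monomer. The copper control offers no protection against this mistake, because ordinary disulfides survive the reagent.

Remedy: Repeat the experiment with an unlabeled lane for every sample.

1. Set up wild type, both mutants and a cysteine-free control at 20 µM and pH 8. Treat separate portions with 1 mM DTT, 5 mM CuCl₂ or 0.5 mM polysulfide for 15 minutes at 30 °C.
2. Set aside an aliquot before adding any label. Give a second 1–5 mM maleimide-PEG, and give a third the same followed by excess DTT.
3. Load them next to each other on non-reducing SDS-PAGE. Do not boil them.
4. Quantify crosslinking in the unlabeled lane by dividing the dimer band by the sum of the dimer and monomer bands. Do this for each protein, since one mutant may dimerize fully and the other only partly.
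5. Obtain intact masses with and without iodoacetamide. Expect 32 Da per extra sulfur, 57 Da per alkylation and 89 Da per trapped persulfide. Examine the dimer region, as MALDI may show monomer peaks even when the gel shows dimer.

Reading the result:

- A mutant that starts as monomer and shifts reversibly probably carries a persulfide or longer chain.
- A mutant that starts as dimer and ends as PEGylated monomer probably had a labile sulfur bridge.
- A dimer that is broken only by DTT fits a disulfide.
- A wild-type monomer that refuses the label suggests an intramolecular bridge. Extra sulfur mass without alkylation marks it as a polysulfide bridge.

Cautions: This behavior has only narrow, qualitative support, and not all sulfur bridges are labile. Leftover polysulfide may contribute, but desalting is not a proven cure, so keep the unlabeled lane even if you desalt.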